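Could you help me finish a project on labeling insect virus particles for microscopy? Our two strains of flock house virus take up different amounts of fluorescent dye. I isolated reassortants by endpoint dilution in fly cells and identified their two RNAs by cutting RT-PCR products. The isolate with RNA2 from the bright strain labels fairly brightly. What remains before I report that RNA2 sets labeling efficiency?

First establish what you labeled. Endpoint dilution can leave several founders, and restriction typing can overlook both a sizable second population and new mutations, so your brightness could be a blend or a mutant's value.

Sequence both RNAs from the labeled batch and your parental stocks. Examine the chromatograms for two alleles at multiple distinguishing positions, and record novel changes. Then re-purify through plaques, and genotype and label several descendants. Include reciprocal and independently made reassortants, since descendants share mutations. Report RNA2 as responsible once brightness tracks it throughout those verified clones.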